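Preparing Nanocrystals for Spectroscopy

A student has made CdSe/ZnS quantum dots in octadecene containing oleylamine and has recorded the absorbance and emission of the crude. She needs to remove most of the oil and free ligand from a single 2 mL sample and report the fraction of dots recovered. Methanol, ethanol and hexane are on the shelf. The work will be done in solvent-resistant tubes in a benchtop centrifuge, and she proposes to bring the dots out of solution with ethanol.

Precipitate with ethanol and centrifuge, as proposed. Ethanol is a poor starting solvent when dots must be retained on a bed of hydrophobic beads. There, capture depends on an oil film that survives under methanol, and precipitated particles do not attach by themselves. This sample will be collected in a centrifuge, where agglomerates settle because they are denser than the liquid. Nothing needs to adhere, and ethanol's ability to carry away oil is an advantage.

1. Note the crude volume and its absorbance at the first-exciton peak, including the dilution factor.
2. Transfer the sample to a tube in a fume hood. Add a roughly equal volume of hexane to thin the oil and help it mix with the alcohol.
3. Add ethanol gradually, with mixing, until the cloudiness persists. This usually takes a few sample volumes.
4. Cap and balance the tubes, then spin at several thousand times gravity for five to ten minutes, within the ratings of the tubes and rotor.
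5. Inspect the tube under ultraviolet light. If the supernatant still glows strongly, add ethanol and spin again. If the product is an oily layer, mix in a little hexane and repeat the precipitation.
6. Decant the supernatant, keeping it until the yield is known. Redisperse the pellet promptly in a measured volume of hexane.
7. Repeat the cycle only if greater purity is needed, since excessive washing can remove bound ligands and dim the dots.
8. Measure the product at the same peak and path length. Calculate recovery as (product absorbance × product volume) / (crude absorbance × crude volume), correcting both readings for dilution.

Finally, compare the quantum yield with that of the crude. A clear dispersion with little change in peak position or brightness is ready for spectroscopy, and gas chromatography can measure the remaining octadecene if required.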